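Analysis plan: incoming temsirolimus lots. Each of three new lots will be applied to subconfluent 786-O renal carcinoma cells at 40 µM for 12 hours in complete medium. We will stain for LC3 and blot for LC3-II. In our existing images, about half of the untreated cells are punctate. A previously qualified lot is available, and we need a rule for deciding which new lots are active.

The usual rule requires LC3 to rise above vehicle, but it could reject good drug here. Our punctate baseline suggests high autophagic flux, and mTOR inhibition can then speed autophagosome clearance more than formation, lowering LC3 within hours. Evidence for this is narrow, so we will first establish the direction and range in three independent runs with the qualified lot, with and without chloroquine. If it lowers LC3, new lots will pass only when puncta and LC3-II fall into that range, chloroquine prevents the fall, and phospho-S6 is lost without chloroquine.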